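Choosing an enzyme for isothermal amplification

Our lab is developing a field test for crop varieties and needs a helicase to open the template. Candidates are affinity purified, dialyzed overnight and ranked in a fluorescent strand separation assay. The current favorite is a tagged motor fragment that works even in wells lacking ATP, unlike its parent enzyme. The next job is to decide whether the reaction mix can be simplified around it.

Keep ATP in the recipe until these checks are complete. A fragment may bring its own nucleotide through purification, and a mix relying on that supply could fail with a cleaner batch.

1. Compare A260/A280 for fragment and parent against dialysis buffer, because identical handling does not ensure equal retention. Protein alone reads around 0.6, while values approaching 1 suggest nucleotide or nucleic acid.
2. Save an aliquot and dialyze the rest to a plateau near 0.6, since one night may be insufficient. Test for nucleic acid if the ratio stays high.
3. Run SDS-PAGE, because lost or degraded protein also lowers activity.
4. Test both portions at matched concentrations, with and without ATP. This decides the recipe: if the redialyzed portion works only with ATP, the mix needs it. Failure under both conditions suggests damage.
5. Check a Walker A lysine-to-alanine mutant and examine the DNA on a gel. Activity surviving mutation or depletion could reflect nucleases or passive melting.

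Support for this kind of retention is limited and indirect, so check each candidate individually.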